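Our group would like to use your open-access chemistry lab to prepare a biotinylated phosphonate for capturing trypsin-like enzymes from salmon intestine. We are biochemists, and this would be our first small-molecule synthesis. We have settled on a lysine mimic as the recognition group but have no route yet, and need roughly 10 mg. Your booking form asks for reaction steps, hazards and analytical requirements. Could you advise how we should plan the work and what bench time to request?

I would make a biotinylated diphenyl phosphonate analogue of lysine, an established probe type for trypsin-like proteases. Request six weeks with a chemist supervising, ideally as a three-week block followed by a review. Get a custom synthesis quote first, since buying the protected lysine analogue would leave only the last three steps.

List eight steps on the form, carrying the side-chain nitrogen as an azide, because aminopentanal condenses poorly with either one or two Boc groups. Heat 5-bromopentan-1-ol with sodium azide in water (80 °C, 18 hours). Oxidise to the aldehyde with Dess-Martin periodinane. Condense this with benzyl carbamate and triphenyl phosphite (about one equivalent each) using catalytic copper(II) triflate in dichloromethane (room temperature, 16 hours), then purify. Reduce the azide with polymer-supported triphenylphosphine in wet THF (three days), and protect the side chain with Boc. Remove Cbz with hydrogen over palladium on carbon, couple with a spacer-bearing biotin NHS ester in DMF, and finally remove Boc with TFA in dichloromethane.

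If azides are not permitted, condense the phthalimide-protected aldehyde in acetic acid (80 to 85 °C, two hours) and crystallise from cold methanol, though deprotection with hydrazine (toxic and carcinogenic) can cleave the esters.

Start with about 5 mmol. Trial each later step on 20 to 50 mg, as yields vary and the phenyl esters are vulnerable to nucleophiles and base. Aim to take 50 to 100 mg into the biotin coupling.

The main hazards are azides (toxic and potentially explosive), hydrogen and palladium (fire), periodinane (heat-sensitive oxidant), TFA and phenol (corrosive), triphenyl phosphite (sensitiser), DMF (reproductive toxicant) and dichloromethane (suspected carcinogen). Handle azides behind a shield and never distil them. Extract the azido alcohol into ether and wash out sodium azide before any contact with dichloromethane, acid or copper. Treat the probe itself as toxic.

For analysis and purification, request TLC, flash chromatography, infrared, LC-MS and proton and phosphorus NMR throughout, plus preparative HPLC, freeze-drying and accurate mass at the end. The product will be a mixture of epimers, which is fine for capture.

Store aliquots in dry DMSO at −20 °C. Validate the probe against bovine trypsin by streptavidin blot, including an AEBSF-pretreated control, and leave serine protease inhibitors out of your salmon extracts. Also run a no-probe control, since tissue contains naturally biotinylated proteins.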